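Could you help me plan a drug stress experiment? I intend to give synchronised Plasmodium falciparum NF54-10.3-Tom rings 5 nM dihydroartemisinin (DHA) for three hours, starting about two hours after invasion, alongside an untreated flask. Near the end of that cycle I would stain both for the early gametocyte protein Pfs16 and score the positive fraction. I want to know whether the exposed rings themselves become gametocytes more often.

The detail that matters is that you would stain in the very cycle you treat. In these rings, DHA raises the Pfs16-positive fraction while reporter and Giemsa gametocyte counts stay about level. Your stain could therefore suggest extra conversion that the other readouts would not support. Build the experiment around a gametocyte count.

Wash out the DHA on day 0. On day 1, before schizonts rupture, measure total parasitaemia in both flasks, and keep them in 50 mM N-acetylglucosamine from then on to stop asexual multiplication. On day 4, count gametocytes per red cell on Giemsa smears. Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. Show gametocytaemia as well, because a smaller starting count raises the rate by itself.

Artemisinins can kill immature gametocytes, so the smears may miss some converts. An early reporter such as gexp02, read 30–40 hours after invasion, helps with that, but needs a suitable transgenic line.

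Answer your question from the day-4 counts. If only Pfs16 rises, report increased marker positivity with conversion unconfirmed.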